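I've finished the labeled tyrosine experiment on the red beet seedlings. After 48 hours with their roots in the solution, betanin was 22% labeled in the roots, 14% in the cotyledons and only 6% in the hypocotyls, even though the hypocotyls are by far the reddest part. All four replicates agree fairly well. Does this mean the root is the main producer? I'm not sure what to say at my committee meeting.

Not necessarily. Percent labeling tells you what share of the betanin is labeled, but not how much each organ made. Two things could produce your ranking:

- The hypocotyl's large existing pool dilutes new pigment. If it holds more than about 3.7 times as much betanin as the root, its 6% represents more labeled betanin than the root's 22%.
- The roots sat in the label, so their tyrosine was probably more enriched, giving more labeled pigment for the same synthesis.

Before the meeting, multiply each labeled fraction by the total betanin per organ. Your existing peak areas may be enough, corrected for extract volume and seedling number. If you have extract left, measure free tyrosine enrichment too. Dividing labeled betanin by that gives a rough comparison of synthesis, but betanin draws on two tyrosines, so count doubly labeled molecules twice.

Transport remains possible, so I'd propose feeding separated roots, hypocotyls and cotyledons the same solution and sampling at 6, 12 and 24 hours. Compare unlabeled betanin before and after, since a cut organ that loses pigment can falsely look inactive. If it drops sharply, run the time course on whole seedlings and dissect at harvest.

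For the committee, you could say: "Labeled betanin appeared reproducibly in all three organs. Enrichment was highest in roots, but that also reflects pool size and access to label, so I'm comparing absolute amounts and will test each organ separately."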